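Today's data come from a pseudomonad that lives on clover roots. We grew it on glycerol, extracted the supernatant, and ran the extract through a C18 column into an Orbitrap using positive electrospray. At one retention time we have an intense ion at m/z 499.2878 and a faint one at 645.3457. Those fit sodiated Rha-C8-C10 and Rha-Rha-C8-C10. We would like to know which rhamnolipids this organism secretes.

A spectrum like this can arise in the source from a single compound. A di-rhamnolipid may drop a sugar. Less obviously, rhamnose released from some mono-rhamnolipid molecules may stick to intact ones. Either route leaves a gap of 146.0579 daltons, so you cannot assume that the heavier ion came first. Exact mass, sugar losses and network membership will not settle it.

What do we do? We lay one ion's chromatogram over the other. If the bacterium supplied both compounds, we expect two peaks, with the di-rhamnolipid leading. If the faint ion merely shadows the intense one, we provisionally count the mono-rhamnolipid alone. Then we look for that shadow in other congeners and on a second column.

Now, the addition mechanism is inferred from sparse evidence, so we check our own instrument. We run both kinds of standard, make sure they separate, compare retention, and ask whether equally concentrated pure mono-rhamnolipid casts the same shadow.

If everything agrees, we report Rha-C8-C10, putative without its own standard or NMR, and list 645 as a probable source artifact.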